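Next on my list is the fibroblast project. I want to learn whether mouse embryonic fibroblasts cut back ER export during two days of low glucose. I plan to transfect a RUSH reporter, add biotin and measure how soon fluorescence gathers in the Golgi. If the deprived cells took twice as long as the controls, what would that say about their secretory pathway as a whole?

It would say little yet, since my timing includes biotin uptake and unhooking. In RPE1 cells after 24 hours in EBSS, ManII-SBP-GFP stays late while other cargoes recover. For glucose-deprived fibroblasts, that is a risk I need to check. Another RUSH construct would share the release step, so I'll instead time SLF-released ss-DsRed and follow endogenous ERGIC-53 into new peripheral sites, each against fed controls. If both slow too, I'll claim a general export defect. If neither does, I'll report a cargo- or assay-specific delay.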